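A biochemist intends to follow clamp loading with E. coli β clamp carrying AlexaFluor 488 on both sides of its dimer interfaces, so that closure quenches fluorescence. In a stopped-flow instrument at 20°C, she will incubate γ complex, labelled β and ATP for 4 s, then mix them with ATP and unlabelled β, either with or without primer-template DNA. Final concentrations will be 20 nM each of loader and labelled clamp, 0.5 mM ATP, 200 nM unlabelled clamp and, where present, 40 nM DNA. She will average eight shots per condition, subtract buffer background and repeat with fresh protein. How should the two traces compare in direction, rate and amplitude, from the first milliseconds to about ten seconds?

Let's follow the labelled clamp. It starts closed and quenched, then ATP-bound γ complex binds and opens it, separating the dyes. At tens of nanomolar, four seconds should give a substantial bright population, identical in both conditions. Any clamp left unbound adds constant background.

Next we push it through the mixer. Could flow disrupt the complex? Even at a shear rate of roughly 100,000 per second, a 10 nm particle feels only about a hundredth of a piconewton, far too little to pull it apart. Any mixing transient should also be brief and shared by both traces.

With DNA, the complex binds primer-template, hydrolyses ATP and closes the clamp, so fluorescence falls. DNA is in twofold excess and ATP is plentiful. If the released clamp slides off the DNA, it stays closed and dim. Could it be reopened? The tenfold excess of unlabelled clamp takes roughly nine in ten rebinding events, so we see essentially one turnover.

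Without DNA, the clamp becomes dim through slow dissociation or basal ATP hydrolysis, with the chase again limiting reopening.

We therefore expect both traces to start at about the same high level and fall. With DNA, a short lag of perhaps tens of milliseconds should precede a large drop at roughly several per second, essentially complete within a second or two. Without DNA, the decline should be at least tenfold slower, probably taking tens of seconds. Its amplitude at ten seconds will be smaller, although both traces should eventually approach similar quenched levels.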